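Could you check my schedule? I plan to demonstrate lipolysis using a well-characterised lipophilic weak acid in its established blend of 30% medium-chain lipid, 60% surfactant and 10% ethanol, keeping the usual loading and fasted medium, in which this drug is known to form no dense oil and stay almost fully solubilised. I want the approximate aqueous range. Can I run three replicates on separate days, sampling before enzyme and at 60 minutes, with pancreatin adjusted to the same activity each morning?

Day-to-day enzyme variation is the obvious concern, but your activity adjustment covers it.

I did pause over the unsampled hour, because a short-lived state can pass unnoticed. A bacterial pigment's precursor, for instance, can be nearly gone by the time the culture is dark. In lipid-rich medium-chain blends, aqueous drug can fall from its dispersion peak into dense oil and precipitate, then partly return, so those need a sample about 5 minutes into digestion.

That deep trough depends on drug separating out in bulk. In your established blend, with twice as much surfactant as lipid, no dense oil forms and digestion lowers the concentration only slightly. Your two times will give the approximate range. Keep the three days, process every sample identically, and report the mean and spread at each time.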